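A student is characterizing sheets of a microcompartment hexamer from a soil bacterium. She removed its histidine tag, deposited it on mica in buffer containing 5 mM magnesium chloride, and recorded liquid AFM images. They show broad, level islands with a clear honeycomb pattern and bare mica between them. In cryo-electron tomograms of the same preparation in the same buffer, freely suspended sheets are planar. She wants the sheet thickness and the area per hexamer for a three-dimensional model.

A hasty verdict would reject these level islands as an artifact and send the student back to prepare tagged protein. Following how the image arises shows why that is unnecessary.

1. The recorded height at each position is z = b + g + t, where b is the mica background, g is the gap beneath the sheet, and t is the protein thickness, assuming the tip presses gently.

2. Bending appears as variation in g. Direct adhesion, often assisted by magnesium, can drive g toward zero everywhere, so a naturally curved sheet can look level. When the free shape is curved or unknown, one therefore keeps a short cationic tag as a flexible tether, at about pH 6.5 for histidines.

3. Here the tomograms show that the same sheets are already planar without a support. There is no curvature for adhesion to conceal. Direct adsorption is appropriate, and with g close to zero, the relation reduces to t ≈ z − b.

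4. To obtain b, mask the islands, fit a plane to the bare mica, and subtract it from the whole image. Including protein in the fit would bias the baseline.

5. To obtain t, measure the step from mica to the interior of several islands, avoiding the edges, which the tip broadens. Compare this with the structural thickness. A doubled step suggests two layers, while a step that grows as the force is reduced indicates compression.

6. To obtain the lattice spacing a, measure from center to center across n intervals along a row of hexamers and divide that length by n. Repeat along all three lattice directions, since disagreement can reveal drift.

7. Each hexamer occupies a rhombus with sides a and an angle of 60°, so its area is A = a² sin 60° ≈ 0.866a².

She can build a planar model using t and A from the images she already has.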